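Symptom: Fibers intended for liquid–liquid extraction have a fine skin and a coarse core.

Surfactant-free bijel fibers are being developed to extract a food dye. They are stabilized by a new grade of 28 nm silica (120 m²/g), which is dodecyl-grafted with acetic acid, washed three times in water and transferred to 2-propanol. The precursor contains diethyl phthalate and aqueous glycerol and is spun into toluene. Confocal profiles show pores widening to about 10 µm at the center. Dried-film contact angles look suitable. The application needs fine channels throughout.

Likely cause: The silica left water while still acidic. Three washes only bring it to about pH 3, and that last aqueous pH influences its charge even in alcohol. Particles taken from pH 7–8 are more ionized and can give roughly tenfold finer domains. Contact angles change too little to reveal this, and the argument that weakly charged particles adsorb faster points the wrong way.

Remedy:

1. Recalculate the dose for this grade. Moles of silane equal target fraction × silica mass × specific area × silanol density / Avogadro's number. Assuming 4 silanols/nm², 13% requires about 0.10 mmol/g.
2. Graft at 70 °C in ethanol, water and acetic acid, then centrifuge and redisperse in water three times.
3. While the particles are still in water, add 0.1 M NaOH until the measured pH holds at 7–8. This is the essential correction. Add it slowly, because silica dissolves above pH 10.
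4. Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Confirm that the particles remain near their primary size and that their electrophoretic mobility is more negative than that of an unadjusted portion. A small shift is normal.
5. Make a precursor with 16 wt% particles in about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and spin it into toluene.
6. Repeat the center-to-edge profiles, watching for larger water cavities. Plain hexane can break up the fibers, so exchange imaging samples into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide. Keep this liquid away from fibers meant for extraction.

Limits: These settings come from one silica and one liquid system, and the mechanism is unproven. For the new grade, cast a small grid of pH against coverage, beginning with 13% at pH 8 and 17% at pH 7. Repeat it if the extraction calls for another oil.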